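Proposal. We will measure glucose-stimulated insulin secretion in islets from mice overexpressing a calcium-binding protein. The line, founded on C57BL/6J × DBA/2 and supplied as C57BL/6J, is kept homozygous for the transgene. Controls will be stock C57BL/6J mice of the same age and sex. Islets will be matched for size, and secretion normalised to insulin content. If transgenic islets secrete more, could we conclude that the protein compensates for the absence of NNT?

Review. Larger islets would be the usual objection, but size matching and normalisation answer it.

My concern is that two separately bred colonies are taken to share a mutation because they share a label, although one descends from a cross. Chromosome segments from the other parent can escape backcrossing and become common in a closed colony, with no change in what the animals are called.

DBA/2 has intact Nnt. If that allele persists, you would be comparing transgenic islets that make NNT with controls that do not. You might then report compensation for a defect that the transgenic mice never had.

I cannot tell whether this line retains it. There is reason to check, because Jackson-derived K18-hACE2 mice, also described as C57BL/6J, cannot be assumed to have the deletion, probably owing to their own mixed origin.

Please establish every donor's genotype before describing it as deficient. Use PCR for both alleles on tissue from both groups, keep each donor's islets separate, and tabulate genotype against group. If all are deletion homozygotes, the premise holds, although that does not prove the backgrounds otherwise identical. If genotype varies independently of group, include it as a covariate, and rest the compensation claim on the deficient animals. If all the transgenics are carriers and no controls are, report the comparison as confounded, since it isolates neither the transgene nor Nnt.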